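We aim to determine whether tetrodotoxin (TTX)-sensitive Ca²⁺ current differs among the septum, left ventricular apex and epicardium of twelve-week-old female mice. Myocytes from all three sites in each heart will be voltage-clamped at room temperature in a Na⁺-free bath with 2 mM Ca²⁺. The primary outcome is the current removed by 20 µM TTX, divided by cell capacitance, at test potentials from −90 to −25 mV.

Most investigators would reach for a Cs⁺ pipette solution and trust TTX subtraction. However, Cs⁺ flows outward through Na⁺ channels, remains in the difference current, and can completely hide apical Ca²⁺ influx. K⁺ also permeates.

We will therefore use 150 mM impermeant N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA internally, brought to pH 7.3 with HCl. All solutions will exclude Cs⁺, K⁺ and Na⁺ and be identical across regions. Before comparing full current–voltage curves, we will inspect each cell, with outward difference current prompting longer dialysis and stability checks.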